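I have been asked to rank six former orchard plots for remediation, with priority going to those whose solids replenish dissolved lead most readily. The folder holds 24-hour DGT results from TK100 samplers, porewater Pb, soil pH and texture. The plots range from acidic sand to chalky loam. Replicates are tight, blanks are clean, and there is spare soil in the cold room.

The ranking will rest on R = cDGT/csolution, so I need R to reflect the soil. TK100 gives up protons as it binds cations, and that acid can apparently free sorbed Pb beside the window. R could come out roughly three to ten times what Chelex would give. My weakly buffered sand is likely to be inflated most and could wrongly top the list. Good replicates and blanks cannot reveal this, and I cannot count on chalk to prevent it.

I will therefore run the spare soil with Chelex, matching moisture, temperature and time. Bound mass is M = ce(Vlayer + Veluate)/fe, from the eluate concentration, the two volumes and the Chelex recovery. Then cDGT = MΔg/(DAt), with diffusion layer thickness Δg, diffusion coefficient D, window area A and time t. I will rank on Chelex R, reading values near 0.2 as limited resupply.

Until then, I have only upper bounds. Dividing them by a common factor would fix nothing, because the excess varies between soils.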